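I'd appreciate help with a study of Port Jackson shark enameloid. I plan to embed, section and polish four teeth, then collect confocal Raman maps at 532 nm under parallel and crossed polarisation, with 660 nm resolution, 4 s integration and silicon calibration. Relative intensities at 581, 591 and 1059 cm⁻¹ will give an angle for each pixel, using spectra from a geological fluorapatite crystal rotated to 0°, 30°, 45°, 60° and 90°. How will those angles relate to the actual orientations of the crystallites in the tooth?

Your reference is one crystal, whereas a 660 nm spot samples dozens of enameloid crystallites or more, each roughly 50–100 nm wide. For that to spoil the calibration, either their phosphate vibrations would have to respond differently to polarisation, or their orientations would have to vary widely within most spots.

Shark enameloid is highly crystalline and close to fluorapatite in composition, so its bands have essentially the same symmetry and angular dependence as your reference. Modest carbonate substitution broadens them and can contribute near 1070 cm⁻¹, which peak fitting can accommodate. In bundled enameloid, the crystallites also lie nearly parallel in bundles typically a few micrometres across. A spot within a bundle therefore behaves much like a single, slightly imperfect crystal, and the calibration should transfer well.

Each angle will approximate the local average orientation of the crystallographic c-axes, which are also the crystallites' long axes, relative to the reference direction used in your rotation series. As usual for a 0–90° calibration, mirror-image tilts give the same value, so it is an unsigned angle and does not specify a full three-dimensional direction. Pixels spanning crossing bundles, or in unbundled surface enameloid, will give intermediate values that reflect mixing.

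With the same optics and polarisation geometry for crystal and teeth, your maps should faithfully show the aligned bundles and how their orientation changes between layers, although differences of a few degrees are finer than five calibration points justify.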